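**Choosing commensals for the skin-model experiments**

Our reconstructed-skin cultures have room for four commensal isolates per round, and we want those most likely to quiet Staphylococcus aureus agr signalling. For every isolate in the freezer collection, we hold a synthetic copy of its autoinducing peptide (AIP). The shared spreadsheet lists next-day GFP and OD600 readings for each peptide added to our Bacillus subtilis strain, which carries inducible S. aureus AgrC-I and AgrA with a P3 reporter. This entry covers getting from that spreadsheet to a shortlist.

1. **Test every peptide against AIP-I before dropping any isolate.** Compare AIP-I plus candidate with AIP-I plus vehicle, even for the brightest spreadsheet entries. Native inhibitors can turn this strain on: AIP-III blocks group-I agr in S. aureus, yet yields roughly seven-tenths of the cognate response in B. subtilis. Picking only dim wells could discard useful isolates. Begin with 1 µM candidate and 200 nM AIP-I, and pilot these amounts, since they are borrowed from the S. epidermidis reporter.

2. **Include three reference conditions on each plate.** Use uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. Record F, the blank-corrected fluorescence per OD600. AgrA drives P3 even without peptide, so full stimulation may merely double the signal. When background is high, examine an AgrA-only strain and adjust the inducer, checking growth and inhibition again afterwards.

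3. **Add known inhibitors in wells of their own.** Include AIP-II, which should read below vehicle, and AIP-III, which should read well above it. They show how widely real inhibitors scatter in our construct.

4. **Score the peptide-only wells beside the competition results.** Activation equals (F_candidate − F_vehicle)/(F_AIP-I − F_vehicle), using the saturating control. Keep negative numbers, which may reflect inverse agonism. Retain every isolate whose peptide lowers the signal in competition. If it also activates alone, record it as a partial agonist in B. subtilis and a possible native inhibitor.

5. **Order the retained peptides by titration.** A single concentration can make peptides of very different potency look alike.

6. **Award the four places after testing in an S. aureus group-I reporter.** Bring unclear cases along too, because a strong partial agonist has little room to lower the signal. Directions usually agree between hosts, but few peptides have been compared, and neither direction nor size is assured. B. subtilis carrying the complete agr operon cannot settle the matter, since it can also miss inhibition by AIP-III.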